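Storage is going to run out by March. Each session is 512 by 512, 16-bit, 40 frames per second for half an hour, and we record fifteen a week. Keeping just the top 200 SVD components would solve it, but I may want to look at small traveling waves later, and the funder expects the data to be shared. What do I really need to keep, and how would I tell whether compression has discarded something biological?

Keep losslessly compressed raw data in cold storage and use SVD as your working copy, because 200 components can miss small waves. You generate about 38 GB per session, or 29 TB yearly.

1. Request archive space now, and confirm what your funder expects shared. Lossless compression might halve the volume.
2. If that's unaffordable, 2 by 2 binning saves fourfold, provided waves span several binned pixels. Retain some complete raw sessions.
3. Always keep timestamps, behavior, mean images, all channels and code.
4. Before deleting anything, inspect raw minus reconstructed movies for propagating or event-locked structure. Then add faint synthetic waves to raw data and compare recovered speed and direction at 200, 500 and 1,000 components.

DANDI hosts NWB data free, so ask them about your volume.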